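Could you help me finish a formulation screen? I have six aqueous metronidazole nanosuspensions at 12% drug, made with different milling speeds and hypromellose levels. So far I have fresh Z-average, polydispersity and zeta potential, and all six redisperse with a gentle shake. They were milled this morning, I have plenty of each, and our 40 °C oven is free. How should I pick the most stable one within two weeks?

Most people would repeat the light scattering after storage and take the smallest, least changed batch. That can select one that has already recrystallised. Metronidazole is appreciably water-soluble, so fine particles can dissolve and feed a few long crystals that never reach the diluted measurement. Zeta potential and redispersion speak only to aggregation and caking.

Start at the microscope today. View each redispersed batch undiluted at 200× and 500×, keeping the slide wet, and photograph a fixed number of fields. Needles over 2 µm make it an initial failure.

Seal the others and hold portions at room temperature and 40 °C for ten days. Then look again, especially at the finest batch from the oven. Run light scattering alongside, diluting with drug-saturated solution filtered at 0.1 µm, but never let it overrule a needle.

Choose among the needle-free batches, then confirm on independent preparations and in your final vehicle. If none survives, try gentler milling and more hypromellose. A pass earns further development, but does not establish shelf life.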